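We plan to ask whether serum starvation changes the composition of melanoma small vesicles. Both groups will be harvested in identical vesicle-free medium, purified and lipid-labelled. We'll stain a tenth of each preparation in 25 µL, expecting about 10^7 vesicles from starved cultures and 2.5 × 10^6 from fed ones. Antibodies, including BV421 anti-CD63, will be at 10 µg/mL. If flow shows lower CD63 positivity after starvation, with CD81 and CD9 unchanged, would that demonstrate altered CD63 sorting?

Many would worry about serum vesicles contaminating the fed samples, but harvesting both groups in the same vesicle-free medium deals with that.

Notice instead that the number of particles in a small reaction will differ along with the treatment. Labelling efficiency can depend on that number even with probe in nominal excess. Since the dependence may affect only one target, a difference in loading can pass for a specific biological change.

Your starved samples will have four times as many vesicles in the same liquid, which biases their CD63 percentage downwards. You could see exactly the proposed pattern with no change in sorting.

For reasons still unknown, CD63 is sensitive to both volume and input in these vesicles. Staining 10^7 in 25 rather than 100 µL can lower its percentage about fourfold, and using fewer vesicles improves it. CD81 and CD9 tolerate the small volume, so their stability can't vouch for CD63, and doubling antibody concentration may leave the shortfall intact.

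Count the preparations and stain equal numbers in equal volumes, starting CD63 with 2.5 × 10^6 vesicles in 100 µL at 10 µg/mL. For each marker and both groups, compare 25 with 100 µL, inputs up to 10^7, and 2.5–20 µg/mL antibody against matched isotypes. Interpret a starvation effect only if it persists at matched input, where further antibody, greater volume and fewer vesicles no longer raise either group's percentage.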